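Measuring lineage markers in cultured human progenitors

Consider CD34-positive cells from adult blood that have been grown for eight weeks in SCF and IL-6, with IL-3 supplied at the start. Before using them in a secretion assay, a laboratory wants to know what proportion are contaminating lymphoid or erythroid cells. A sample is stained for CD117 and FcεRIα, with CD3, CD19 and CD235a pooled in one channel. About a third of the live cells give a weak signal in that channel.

The usual gate comes from a fluorescence-minus-one (FMO) tube, which cannot reveal nonspecific binding by the antibodies it omits. Such cultures yield mast cells, which can bind antibodies despite Fc block and pass for dim contaminants. Instead, keep the panel complete but replace the pooled antibodies with controls matched for isotype, fluorochrome and concentration. Pretreat every tube with heparin and Fc block to suppress binding, then gate above the isotype tube's dim population. The supporting evidence is qualitative and mainly from mouse cultures, so verify that this population is FcεRIα-positive and shrinks with heparin.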